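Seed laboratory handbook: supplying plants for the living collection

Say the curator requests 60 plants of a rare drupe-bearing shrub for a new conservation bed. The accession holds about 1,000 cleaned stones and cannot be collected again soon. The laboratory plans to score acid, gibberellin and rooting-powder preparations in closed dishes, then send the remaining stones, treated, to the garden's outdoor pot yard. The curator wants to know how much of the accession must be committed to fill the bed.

1. Hold back the bulk of the accession. In stony seed, a dish winner can do poorly in watered pots, and irreplaceable material justifies checking for that.
2. Prepare untreated, gibberellin, acid-plus-gibberellin and three-component groups from this accession. Include the last even if dishes make it look harmful, since it could lead outdoors.
3. Apply acid before the soak, and powder after it. Acid destroys the hormones, and soaking removes powder.
4. Start about 70 stones per group in dishes and 70 in yard pots on one date, with routine watering for the pots. This tests each preparation where it must perform. Keep all seedlings toward the request.
5. Record emergence for two months at minimum, so that slow groups are counted fairly. If nothing sprouts, test viability before spending more seed.
6. Remove a component only when pots do equally well without it, because the bed depends on pot-grown plants.
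7. Divide the number of plants still needed by the chosen treatment's emergence fraction in pots. Add the usual allowance for losses, and quote that many stones to the curator.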